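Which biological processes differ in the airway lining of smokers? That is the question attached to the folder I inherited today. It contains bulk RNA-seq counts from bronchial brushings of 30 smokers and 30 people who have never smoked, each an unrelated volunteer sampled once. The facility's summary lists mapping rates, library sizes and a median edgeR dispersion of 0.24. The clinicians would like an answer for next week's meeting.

I should run standard gene-set enrichment analysis with phenotype permutation. That test reports false sets when replicates are so alike that signal-to-noise scores grow with read count, as can happen in cell lines. These volunteers have a dispersion of 0.24, so the count effect levels off within a few tens of reads. I will therefore normalize by median of ratios, rank by signal-to-noise, and permute smoking status 1,000 times. Switching to a preranked test would sacrifice protection against correlated genes to fix a problem these data lack.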